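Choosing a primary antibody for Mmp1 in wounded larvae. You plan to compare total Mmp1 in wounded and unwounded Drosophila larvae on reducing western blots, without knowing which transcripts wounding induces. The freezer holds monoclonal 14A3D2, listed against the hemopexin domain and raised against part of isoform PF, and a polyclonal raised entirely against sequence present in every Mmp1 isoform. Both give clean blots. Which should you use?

The polyclonal suits this question. Although the hemopexin domain is shared, the immunogen for 14A3D2 extends into an alternatively spliced tail. With tagged proteins overexpressed in S2 cells, the clone detects PF and PC but misses PJ. Any PJ induced by wounding could therefore go uncounted on a perfectly clean blot.

Do not treat 14A3D2 as specific for PF either. Besides PC, it detects PD and PG, which are the same protein as PF. Its epitope probably lies within residues 501–530, shared by PF and PC and absent from PJ, although it could straddle the splice boundary.

To interpret it for any other isoform, group identical protein sequences and align each with the full immunogen. Expect detection when all of the immunogen is present. Alignment cannot settle a partial match, so if one matters, express it alone with a tag and probe for both tag and Mmp1. A tag-only band means the antibody misses it.

Measure the wound response with the polyclonal, and label any accompanying 14A3D2 blot as isoform-selective.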